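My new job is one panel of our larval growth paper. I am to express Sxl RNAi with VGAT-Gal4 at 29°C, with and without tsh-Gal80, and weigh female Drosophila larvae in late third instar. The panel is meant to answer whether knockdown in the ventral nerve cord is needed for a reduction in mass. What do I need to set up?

VGAT-Gal4 and body size make me pause. At this stage the characterised line includes the brain's insulin-producing cells, which regulate growth, and it overlaps only partly with GABA staining. That would matter if I wanted to call the responsible neurons GABAergic, or to equate them with the cells behind a Gad1-Gal4 phenotype.

But this panel asks only whether nerve cord knockdown is needed. The answer is the same whichever brain cells contribute, so I have no reason to separate the insulin-producing cells from their neighbours. The ordinary tsh-Gal80 comparison will do, provided I verify it.

1. I will set up driver plus RNAi, with and without tsh-Gal80. Each gets a matched no-RNAi control, and I will include the RNAi without a driver.

2. I will check the suppression using UAS-CD8::GFP, imaging both genotypes at the same settings. Signal should disappear from the nerve cord and persist in the brain.

3. I will stain for Sxl in the actual knockdown females. I need to see protein preserved in the driver's nerve cord cells and still depleted in its brain cells. Otherwise, a persistent phenotype could just reflect poor protection.

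4. I will collect eggs over a short window and rear equal numbers per vial on one batch of food at 29°C, with several independent vials per genotype.

5. I will sex, rinse, blot and weigh stage-matched larvae with the genotypes coded, treating the vial as the replicate.

6. I will calculate each knockdown's deficit against its own control and compare the two deficits directly.

If the deficit persists in full despite verified protection, I will write that nerve cord knockdown is not needed. If it disappears, I will write that it is needed, and if it shrinks, that it contributes. I can start collecting virgins for the crosses as planned.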